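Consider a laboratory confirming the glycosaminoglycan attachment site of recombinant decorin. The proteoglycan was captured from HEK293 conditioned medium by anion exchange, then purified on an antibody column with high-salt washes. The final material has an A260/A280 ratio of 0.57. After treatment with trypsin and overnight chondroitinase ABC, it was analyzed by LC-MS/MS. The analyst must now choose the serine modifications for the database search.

Search for the usual unsaturated hexasaccharide, adding 993.2809 Da to serine, with optional sulfates (79.9568 Da each) and sialic acid (291.0954 Da). Confirm the site from fragment spectra.

Longer remnants become a concern when nucleic acids from medium accompany glycosaminoglycans through anion exchange and inhibit chondroitinase ABC. Such preparations need a nuclease before the lyase. This decorin, however, was further purified, and its absorbance ratio is that of clean protein. Nucleic acids absorb strongly at 260 nm and would have raised it. The standard digest and search are therefore appropriate.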